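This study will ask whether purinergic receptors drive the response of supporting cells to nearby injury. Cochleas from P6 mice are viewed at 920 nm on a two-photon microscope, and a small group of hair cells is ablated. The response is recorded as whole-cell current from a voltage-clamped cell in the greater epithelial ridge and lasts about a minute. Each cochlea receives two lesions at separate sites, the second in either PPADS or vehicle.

The natural first analysis is to compare each cochlea's response before and after PPADS, and we will use it. We will subtract the mean holding current over the 30 seconds preceding each lesion, then measure peak inward current and integrate charge over a fixed two-minute window. Distance from the lesion will be held constant, and recordings with unstable access resistance will be excluded.

For each cochlea, we will divide the second response by the first. Comparing these ratios between PPADS and vehicle groups separates the drug's action from rundown and lesion order. Animals will be the unit of replication.

Had the outcome been GCaMP brightness, we would also need identically ablated tissue without indicator. Injured epithelium can brighten by itself under two-photon imaging, with a duration and PPADS sensitivity resembling calcium responses. Here the measurement comes through an electrode, so altered tissue optics cannot contribute and that extra group is unnecessary.

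A smaller ratio in PPADS than in vehicle will be read as evidence that purinergic receptors contribute to the damage-evoked current.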